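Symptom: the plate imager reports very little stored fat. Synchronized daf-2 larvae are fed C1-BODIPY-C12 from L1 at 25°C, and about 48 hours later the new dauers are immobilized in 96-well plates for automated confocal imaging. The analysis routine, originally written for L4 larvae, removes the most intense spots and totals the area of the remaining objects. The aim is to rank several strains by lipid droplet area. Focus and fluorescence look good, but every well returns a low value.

Cause: Such values arise when a brightness filter suited to one stage is applied to another. In L4 larvae, the intense spots are gut granules. In newly formed daf-2 dauers, they are predominantly lipid droplets, so the routine deletes the objects it should measure.

Remedy:

1. Turn off the exclusion of bright objects and segment the saved images again.
2. Add wells of daf-2; glo-4 animals, which lack gut granules, alongside daf-2 controls. Match dauer age, dye and exposure.
3. If the bright pattern survives in the double mutant, gut granules contribute little and the objects should be kept. If it vanishes, they were probably gut granules, and you should measure droplets by fixed staining.
4. Confirm that fixed BODIPY or Oil Red O staining reproduces the live pattern and any size differences between strains.
5. Read all strains at the same time point, because droplet size changes during dauer entry.

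Limits: The evidence is narrow and qualitative, so it supports no percentage of droplets. Repeat the mutant check for older dauers, starvation or pheromone dauers, and other vital dyes.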